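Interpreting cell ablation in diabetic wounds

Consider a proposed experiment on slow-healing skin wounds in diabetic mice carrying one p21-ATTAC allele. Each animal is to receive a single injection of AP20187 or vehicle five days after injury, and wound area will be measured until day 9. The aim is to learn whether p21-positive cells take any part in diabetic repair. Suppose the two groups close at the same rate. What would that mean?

Such a result would show only that this regimen made no detectable difference over those days. The cells might have acted before the injection, or might have survived it.

Both concerns come from acute skin wounds, where p21 appears within 3 hours in mice. In young adult male p21-ATTAC animals, one 2 mg/kg dose before injury delays early closure in homozygotes, with no significant effect in heterozygotes. Treatment on day 3 has no significant effect through day 6. Results are not uniform between laboratories, and in diabetic skin these are risks to test directly. The analysis should allow for either direction of effect, since clearance can improve skin healing in p21-DTA mice, which differ in both killing mechanism and dosing.

The first priority is to examine the early window:

1. Administer 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before wounding. Include diabetic homozygotes where available.
2. Express closure on days 1–3 as a percentage of the original wound area.
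3. Collect tissue from an independent, full-sized cohort 24 hours after dosing, and stain for p21 protein.
4. Score dermis and epidermis separately, since depletion may be partial and evident only in the dermis.
5. Compare the size of the drug effect directly between genotypes.

The day 5 schedule remains appropriate for the narrower question of treating an established wound, provided depletion is verified at that stage and wounds are followed until closed.

For the broader question, the cell counts determine the next step. Absent depletion in both genotypes calls for a review of group size, drug, dose, delivery and assay. Clear dermal depletion in heterozygotes, comparable to any homozygotes tested, justifies keeping them, and a closure null may then be real or reflect small groups or surviving cells. Where heterozygotes deplete poorly, test homozygotes on the same regimen, and breed them if their depletion is clearly greater.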